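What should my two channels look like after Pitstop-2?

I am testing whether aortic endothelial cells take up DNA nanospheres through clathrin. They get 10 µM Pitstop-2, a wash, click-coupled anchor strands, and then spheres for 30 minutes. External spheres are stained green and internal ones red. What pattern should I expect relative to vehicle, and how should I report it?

Expect much less red, and less green too. People often anticipate a bright green rim of stranded spheres, but pretreatment can reduce attachment even when the anchor is covalent. The cause is unsettled, and I wouldn't predict how much green you will lose. Some missing red may therefore represent spheres that never bound.

Subtract background, calculate signal per cell, and report green and red side by side, each as a fraction of its own vehicle control. If red falls much further, entry is probably impaired. If the fractions are close, binding loss could account for your result.

Their quotient is only approximate, because halving attachment needn't halve uptake. For a better test, vary anchor loading in vehicle wells, plot red against green, and see whether Pitstop-2 lands below the curve. Check cell health, and back any clathrin claim with another anchor, unanchored spheres and binding at 4 °C.

Support for this pattern is still slim, so let your green channel confirm it. Binding spheres before adding the drug could still give that bright rim.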